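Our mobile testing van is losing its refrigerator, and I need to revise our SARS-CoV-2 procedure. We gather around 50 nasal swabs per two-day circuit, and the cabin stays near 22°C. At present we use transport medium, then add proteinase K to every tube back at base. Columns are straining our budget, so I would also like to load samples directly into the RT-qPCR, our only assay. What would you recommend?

Stock the van with tubes of protease solution, so that digestion starts as each swab is taken. Waiting until base gives nasal RNases a two-day head start and makes you open untreated specimens.

Every two weeks, bring 1 mL of 20 mg/mL proteinase K to 50 mL with nuclease-free water, scaling as needed, and dispense 1 mL portions. The enzyme tolerates room temperature for that period, and collected RNA should last up to three days.

After each circuit, give the still-capped tubes 30 minutes at 37°C followed by 30 minutes at 75°C. Maintain infectious precautions until you have validated viral inactivation. Also verify that no protease activity remains to attack your reaction enzymes.

This liquid can make up about two-thirds of a direct reaction, whereas transport medium inhibits beyond roughly 5–10%. Skipping columns costs two to three cycles, so retain them when weak positives matter.

The approach has little clinical validation, and its behavior in a hot van is unknown. Try spiked nasal fluid at your peak cabin temperature, and compare paired patient swabs before switching.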